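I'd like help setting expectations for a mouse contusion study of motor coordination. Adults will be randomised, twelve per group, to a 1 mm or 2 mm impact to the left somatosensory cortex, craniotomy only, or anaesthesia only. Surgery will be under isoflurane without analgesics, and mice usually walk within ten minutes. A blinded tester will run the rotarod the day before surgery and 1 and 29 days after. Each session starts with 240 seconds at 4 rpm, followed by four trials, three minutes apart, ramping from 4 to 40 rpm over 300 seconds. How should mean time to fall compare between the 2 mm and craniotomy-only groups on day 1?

Taking 2 mm as the impact depth, you are making a substantial lesion. Mouse cortex is only about a millimetre thick, and the somatosensory limb areas adjoin and partly overlap motor cortex. At one day, swelling and disrupted sensorimotor function should impair right-sided paw placement as the rod accelerates.

The main alternative I would weigh is that sore, lethargic mice simply move less and fall sooner, especially without analgesia. Your craniotomy group shares the anaesthetic, incision and bone removal, so much of that burden is in both arms, and isoflurane itself should have worn off. Any extra malaise from the contusion could contribute, but it would widen the gap in the expected direction. To explain it all, mice would have to be reluctant to keep walking even when the rod forces them to. Their prompt recovery of walking makes that less likely, and the 240 seconds at 4 rpm should expose gross inactivity, although neither excludes some fatigue.

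Practice from the baseline session could also improve performance, but both groups get the same exposure, and a ramp to 40 rpm is demanding enough that a ceiling is unlikely to hide a lesion this large.

Expect a shorter mean time to fall in the 2 mm group on day 1. As a rough planning estimate, I would allow for 20–40% below craniotomy-only mice, which should stay near their baseline or dip slightly. Twelve per group should have a good chance of detecting that, and I would describe it as an acute injury-related deficit in rotarod performance.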